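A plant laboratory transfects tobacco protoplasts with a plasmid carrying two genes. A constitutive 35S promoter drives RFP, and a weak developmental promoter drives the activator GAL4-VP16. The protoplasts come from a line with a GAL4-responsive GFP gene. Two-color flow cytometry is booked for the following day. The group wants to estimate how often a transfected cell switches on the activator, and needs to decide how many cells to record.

A double-positive event requires two things. A cell must receive and express the marker, with probability f, and that marked cell must make enough activator to turn green, with probability p. Because the promoters are separate, the first does not guarantee the second. A weak promoter may leave most red cells inactive, so assuming high overlap risks collecting far too few events.

Among N cells, we expect n = N × f red cells and k = N × f × p double positives. Rearranging gives N = k/(f × p).

The estimate k/n has binomial variance p(1 − p)/n. Dividing its square root by p gives a relative standard error of sqrt((1 − p)/k).

Measure f and p in a pilot for each condition, since p cannot be borrowed from another system. If they were 0.1 and 0.05, obtaining 400 double positives would take 80,000 cells and give about 5% error. Report both fractions.

Now suppose RFP were joined to the activator by a 2A peptide. Inactive cells would vanish from the red gate, the red fraction would approach f × p, and overlap would approach one. Repression would then reduce the red count while barely changing overlap.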